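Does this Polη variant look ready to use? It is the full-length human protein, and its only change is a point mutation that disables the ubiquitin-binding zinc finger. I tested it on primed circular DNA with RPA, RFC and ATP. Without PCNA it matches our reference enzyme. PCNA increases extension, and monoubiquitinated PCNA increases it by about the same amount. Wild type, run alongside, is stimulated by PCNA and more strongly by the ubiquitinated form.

A loaded clamp appears to make the primer end harder to reach, and human Polη relies on its internal PIP boxes, PIP1 and PIP3, to get past it. That is why a mutant lacking all three boxes extends less with either clamp than with none, even when its zinc finger is intact.

Your only mutation is in the zinc finger, so all three boxes are present and the usual reading holds. The protein should retain PCNA stimulation and lose the extra benefit of ubiquitin, just as you describe.

To document this, measure the share of primers extended past a chosen length and divide each clamp value by the variant's no-PCNA value. Both ratios should exceed one and agree within replicate scatter. Make sure the reactions have not plateaued, since that could hide a difference.

Your basal lane supports normal catalysis, while the wild-type lanes show that the clamps load and that the ubiquitinated form gives its extra stimulation. If the pattern repeats, go ahead and use the preparation.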